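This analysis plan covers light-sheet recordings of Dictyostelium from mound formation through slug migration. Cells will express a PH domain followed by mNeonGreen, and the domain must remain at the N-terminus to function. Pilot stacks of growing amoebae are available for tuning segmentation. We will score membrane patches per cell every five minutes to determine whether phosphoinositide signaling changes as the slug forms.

The probe ends in mNeonGreen, leaving the fluorophore's C-terminus unattached. That arrangement can cost most of the signal during development, so vanishing patches could be mistaken for declining signaling. Placing mNeonGreen ahead of the partner is ruled out here, so we will record with PH-linker-Achilles, excited at 488 nm through the GFP channel.

Reports of the loss vary among laboratories, and we will qualify the probe before recording:

1. Express the original and Achilles versions from identical vectors and promoters.
2. With acquisition settings locked, image growing cells and the front and rear of roughly ten fully labeled slugs per version.
3. Remove background, then compute retention as the slug median over the growing-cell median. Reject the original if it falls far short of Achilles.
4. Examine the chosen probe for aggregates and verify its localization with an independent marker.

Only then will we add unlabeled cells to ease segmentation and count patches. Diluting earlier could disguise a failing reporter as good sparse labeling.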